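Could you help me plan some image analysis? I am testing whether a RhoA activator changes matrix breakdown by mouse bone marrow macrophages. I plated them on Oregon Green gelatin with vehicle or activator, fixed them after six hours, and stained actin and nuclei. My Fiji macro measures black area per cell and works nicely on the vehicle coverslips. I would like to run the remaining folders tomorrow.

Mark any ripped gelatin in every group before running the macro. Activating RhoA can make cells pull harder, so a film that survives vehicle may give way under treatment. Your macro would call those holes proteolysis, possibly turning a decrease into an increase.

With filenames coded, view the unprocessed gelatin beside actin. Digested spots usually lack bright rims, whereas rips have crisp edges beside bright wrinkles. Keep rips and wrinkles out of background correction and thresholding, and tabulate their area separately. These visual cues are unvalidated, so check that suspected rips persist with GM6001.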